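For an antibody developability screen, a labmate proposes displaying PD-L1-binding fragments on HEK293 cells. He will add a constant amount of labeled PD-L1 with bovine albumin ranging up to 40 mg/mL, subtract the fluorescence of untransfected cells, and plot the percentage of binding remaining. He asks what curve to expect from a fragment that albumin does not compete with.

It may be flat, but check before assuming so. In staphylococcal display with biotinylated ERBB2 and streptavidin-phycoerythrin, concentrated human albumin increases binders' signals and leaves non-binders at background. If that happens here, untransfected cells would miss it. Stain a non-binder and an unrelated PD-L1 binder lacking albumin affinity at 0 and 600 µM albumin in matched buffer. If neither moves, expect a level curve. Keep that reference throughout the titration, and, without claiming stronger affinity or zero competition, report any rise shared with it as retained binding.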